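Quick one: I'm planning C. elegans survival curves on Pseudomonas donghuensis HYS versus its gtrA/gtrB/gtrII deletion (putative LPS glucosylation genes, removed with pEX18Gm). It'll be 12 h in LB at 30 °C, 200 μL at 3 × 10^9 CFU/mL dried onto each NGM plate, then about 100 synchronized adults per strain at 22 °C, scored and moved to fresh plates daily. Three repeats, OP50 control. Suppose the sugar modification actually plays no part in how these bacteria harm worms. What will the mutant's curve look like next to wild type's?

I first wonder whether the mutant could grow less well and give the worms a smaller dose. Each plate receives 0.2 mL at 3 × 10^9 CFU/mL, or 6 × 10^8 cells, which is already a dense lawn. If each adult eats very roughly a million cells a day, even 100 worms on one plate remove only about a sixth before the daily transfer, ignoring regrowth. Matching CFU removes differences in LB yield, and the lawn is only a few doublings from saturation. It would take a severe growth defect to change exposure much, and losing an accessory sugar decoration is unlikely to cause one.

Could the deletion harm the envelope indirectly? Interrupting this pathway midway might trap the lipid carrier as undecaprenyl phosphate glucose, but removing gtrB also removes the enzyme expected to make that intermediate. Allelic exchange with pEX18Gm normally leaves no cassette, so I have little reason to expect effects on neighbouring genes either.

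If the modification plays no part in harming worms, I expect the mutant's curve to essentially overlap wild type's, with similar onset of death and median survival. Both should fall well before the OP50 curve.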